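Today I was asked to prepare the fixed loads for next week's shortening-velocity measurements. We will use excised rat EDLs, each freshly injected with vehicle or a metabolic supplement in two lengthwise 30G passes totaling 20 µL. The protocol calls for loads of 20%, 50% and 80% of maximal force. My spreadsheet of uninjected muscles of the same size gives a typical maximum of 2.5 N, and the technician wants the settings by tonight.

Using 2.5 N would make the top load 2.0 N, which these muscles probably could not lift. Thin as the needle is, two passes take away around 30% of maximal force. Injecting less is unlikely to help, because puncture causes the loss.

I will plan on 0.7 × 2.5 = 1.75 N, giving loads of 0.35, 0.88 and 1.40 N. That multiplier is only lightly established, so I will check untreated, needle-only and vehicle muscles at 150 Hz, then set final loads from each muscle's own post-injection maximum.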